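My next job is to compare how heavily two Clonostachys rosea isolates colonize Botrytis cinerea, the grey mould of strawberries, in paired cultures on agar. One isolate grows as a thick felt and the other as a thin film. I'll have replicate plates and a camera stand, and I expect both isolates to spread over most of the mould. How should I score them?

Ordinarily I'd score the area overgrown, but looking down measures neither thickness nor buried growth. Similar coverage can conceal unequal colonization in Trichoderma, on limited evidence. With Clonostachys that is only a risk, so I'll test it.

I'll photograph three or four plates per isolate and measure coverage in software. Then I'll harvest each whole Botrytis colony, overgrowth included, extract DNA and count copies by absolute qPCR with validated Clonostachys-specific primers. If the measures agree, I'll use coverage for these isolates on this host at that age. If not, I'll report both.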